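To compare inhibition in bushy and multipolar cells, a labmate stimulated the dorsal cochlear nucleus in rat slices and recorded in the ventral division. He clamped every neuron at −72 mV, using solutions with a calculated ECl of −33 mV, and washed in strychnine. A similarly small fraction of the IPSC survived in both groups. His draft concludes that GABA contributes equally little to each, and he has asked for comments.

Everything rests on one negative holding potential. GABA-A currents can reverse 10–15 mV below glycine currents and far below calculated ECl, so −72 mV could hide more GABA in one cell type than the other. Evidence for this is mixed, so he should locate both reversals himself.

In every cell, he should record from −105 to +15 mV with and without strychnine, correct the voltages, and subtract to obtain glycine. He should then compare the two components' slopes at −60 mV. Until then, he can claim only similar current fractions at −72 mV.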